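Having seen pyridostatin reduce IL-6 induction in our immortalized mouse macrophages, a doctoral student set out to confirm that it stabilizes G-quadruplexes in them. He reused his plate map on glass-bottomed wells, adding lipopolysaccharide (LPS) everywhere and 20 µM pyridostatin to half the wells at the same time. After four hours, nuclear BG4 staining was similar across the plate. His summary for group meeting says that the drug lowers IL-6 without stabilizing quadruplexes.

The plate cannot support that sentence, because every well contained LPS. When the stimulus arrives first or together with pyridostatin, the extra BG4 staining can vanish while the effect on cytokines remains. He is missing the drug on its own.

He should treat unstimulated macrophages with 20 µM pyridostatin or matched vehicle for four hours, quantify BG4 nucleus by nucleus, and express the drug mean as a multiple of the vehicle mean. A value above one in each of three separate runs would support stabilization. Keeping his original pair alongside is worthwhile, since knowledge of this interaction rests on one cell line.

Should he need a raised signal in activated cells, he can give pyridostatin four hours ahead of LPS, with vehicle pretreatment as the control. An increase established first can survive stimulation. He would then need to measure IL-6 on that schedule too.

For now, his slide should say that stabilization is unresolved. Even a positive repeat would not prove that it causes the fall in IL-6.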